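Put fluorescent probes on one of two populations of artificial membrane bubbles, mix them, and a bright signal may announce that they have fused. Exchange the probes between populations and the signal can fade, possibly because dye also moves without fusion. Replicates of the first arrangement give no warning.

Brain researchers meet something similar when asking which layer of a neural network best matches a region's response to sounds. The winner recurs in new listeners, yet changes with the scoring method, because methods weight the network's features differently. In both fields, repetition leaves an influential choice untouched.

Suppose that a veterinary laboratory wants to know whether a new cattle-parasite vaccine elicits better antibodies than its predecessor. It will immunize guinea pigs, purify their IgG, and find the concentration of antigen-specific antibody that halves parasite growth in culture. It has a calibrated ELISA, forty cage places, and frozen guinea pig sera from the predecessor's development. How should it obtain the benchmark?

The convenient benchmark, those frozen sera, represents a single occasion, and whatever was peculiar to that occasion survives every remeasurement. The cohort of animals is fixed, just as the probe arrangement and scoring method were. An unusually potent old cohort would make a good successor look poor, and a weak one would flatter it. But while probes can be swapped and data rescored, nothing at the bench can change which animals made a serum.

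In rabbits, potency per microgram of specific IgG can differ two- to threefold between cohorts given an identical vaccine, even when assayed together. The evidence is limited and the cause unknown, so for guinea pigs this is a suspicion. The laboratory should randomize one batch among the new vaccine, the predecessor and negative controls, and compare only those groups. It should also assay the archive alongside them, as a separate group. If the old sera reproduce their original values but differ from the fresh predecessor group, that suggests a cohort or vaccine-lot effect.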